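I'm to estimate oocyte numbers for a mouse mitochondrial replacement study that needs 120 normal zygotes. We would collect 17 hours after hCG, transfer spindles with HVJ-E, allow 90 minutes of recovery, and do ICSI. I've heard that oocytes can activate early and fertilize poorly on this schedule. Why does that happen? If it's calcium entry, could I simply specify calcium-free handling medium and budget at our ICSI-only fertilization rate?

The cause hasn't been shown. Calcium entry might trigger activation, and activation might explain the lost fertilization, but ageing during recovery or injection injury after fusion could too. I therefore won't budget on a medium change.

I'll plan to inject intact recipients and exchange spindles immediately, which keeps fertilization near ICSI-only levels. As labs get differing results, I'll reserve several sessions to compare both orders with ICSI alone on age-matched oocytes. Using the better order's rates, I'll request 120 ÷ (fraction surviving × fraction of survivors normally fertilized) recipients, plus as many donor oocytes.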